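A lentiviral gene delivery particle is roughly 100 nm across, yet purified preparations can read several times larger by light scattering. The particles stick together, probably by their sugars. I note that the large peak only becomes interpretable after dispersing them.

My other reading concerned DNA clones that carry two unrelated inserts. Short reads hide the junctions, so genes from different organisms can seem linked. In both cases, a property of the assemblage gets attributed to one member. Now for my own job.

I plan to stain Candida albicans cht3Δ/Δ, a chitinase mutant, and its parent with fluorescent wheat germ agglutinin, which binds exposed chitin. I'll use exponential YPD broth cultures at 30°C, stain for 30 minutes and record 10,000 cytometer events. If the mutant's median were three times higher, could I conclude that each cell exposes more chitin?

I would be treating every event as an individual, and signals add up when individuals are joined. My equivalent of the clump or double insert is a chain of cells, which would exaggerate staining per cell. So I couldn't conclude that. Nor could I dismiss the increase, since the wall may really differ.

I can't count on dispersing chains, but I can avoid growing them. They form in YPD broth at 30°C and 37°C, and haven't been seen on Winge agar at 30°C. I'll grow both strains on that agar for 24 hours, restreak for 14 hours, harvest directly into PBS, and verify separation before staining. Because plates may change the wall too, any claim about broth will need microscopy of individual broth-grown cells.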